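An 80% identity cutoff sounds generous, yet a database search using it can miss the marker gene ail in Yersinia enterocolitica genomes that carry it. The same search finds ail in a related species. Its reference copy probably differs too much from the version being sought.

Influenza surveillance meets this difficulty at the bench. Subtyping primers established largely on bird viruses can yield nothing from pig swabs, although another viral gene amplifies well. Poor matching to swine lineages is the likely reason. In each case, a test proven on one variant reports another as absent.

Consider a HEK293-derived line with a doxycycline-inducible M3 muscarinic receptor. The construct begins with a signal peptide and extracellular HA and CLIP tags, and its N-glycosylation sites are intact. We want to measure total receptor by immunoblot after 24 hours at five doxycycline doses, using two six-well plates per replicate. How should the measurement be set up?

The total comprises several forms, so the probe must recognise them all or the answer will be low. Here the variants arise by processing. Immature receptor corresponds to the related species' gene or the bird virus, and mature receptor to the variant whose detection cannot be assumed.

Analogy cannot tell us which antibody fails. The particular fact, resting on limited qualitative evidence, is that anti-HA can miss the predominant mature, N-glycosylated band near 110 kDa despite denaturation. Its dose curve would then describe only a minor pool. The mechanism is unknown, so stripping off glycans may not help, and the remedy is to use the other tag.

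Include parental cells, uninduced cells and cells given about 6 µM tunicamycin throughout induction. Heat cleared lysates in reducing buffer at 60–65 °C, resolve on a 4–12% Bis-Tris gel, and probe with an anti-SNAP antiserum that recognises CLIP. The mature band is the one that tunicamycin replaces with a faster species. At each dose, subtract background, add the mature and immature signals, and divide by the loading signal.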